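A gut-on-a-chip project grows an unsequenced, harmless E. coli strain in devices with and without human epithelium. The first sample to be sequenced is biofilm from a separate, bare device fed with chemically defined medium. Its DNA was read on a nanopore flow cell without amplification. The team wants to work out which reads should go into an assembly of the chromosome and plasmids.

A read set reflects the DNA that entered the extraction. With mammalian cells present, unaligned bases equal B + H, where B is bacterial sequence and H is host sequence that escaped alignment. For genome size G, apparent depth is (B + H)/G, and repeats within H can form false plasmids. Selecting Dam-methylated reads approximately isolates B, because mammals lack Dam.

A bare device with defined medium supplies no host DNA, so H = 0. Selection could only shrink B. Therefore, filter for quality as usual, calculate depth as retained bases divided by G, and assemble directly.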